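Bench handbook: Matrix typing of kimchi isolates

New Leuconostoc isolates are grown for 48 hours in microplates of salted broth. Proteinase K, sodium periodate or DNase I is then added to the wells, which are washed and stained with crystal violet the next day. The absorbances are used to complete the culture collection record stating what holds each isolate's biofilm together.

Test for increased staining as well as decreased staining.

1. Calculate R = (treated − its blank)/(matched buffer control − its blank), because buffers can affect staining.
2. Keep values above one. Protease and periodate can darken wells, possibly by loosening cells without detaching them, so a rise proves neither growth nor absence of the target.
3. Always include DNase. DNA may be the scaffold at 48 hours, and digestion can lower staining despite salty spent broth.
4. Check rises against attached cell counts, because the mechanism is unproven and strains differ.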